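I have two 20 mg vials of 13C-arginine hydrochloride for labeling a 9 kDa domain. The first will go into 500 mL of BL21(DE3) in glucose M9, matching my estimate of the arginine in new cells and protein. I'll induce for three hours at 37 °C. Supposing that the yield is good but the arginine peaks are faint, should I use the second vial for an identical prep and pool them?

Pooling helps only with quantity, and your recipe spreads a scarce precursor as thinly as arithmetic allows. In cells that can manufacture a precursor, a shortfall needn't reduce the yield at all. They supply the difference themselves, and you get plenty of poorly labeled product.

Allowing for the hydrochloride, you would be giving about 33 mg/L of free arginine to a strain that makes its own. A repeat would probably spend your last vial on equally dilute label.

Although arginine inhibits its own synthesis, this strain can need about twice the budgeted amount, even with glucose and ammonium present. Diversion to other pathways is a possible reason. The dose curve is sigmoidal, with little incorporation up to roughly 40 mg/L and over 85% at 80–120 mg/L. Not every lab sees this, so first confirm low enrichment in the faint sample by intact mass against unlabeled protein. If it is low, put the second vial into just 200 mL, giving about 83 mg/L. Add it at OD600 0.6, induce 30 minutes later, and check the mass again.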